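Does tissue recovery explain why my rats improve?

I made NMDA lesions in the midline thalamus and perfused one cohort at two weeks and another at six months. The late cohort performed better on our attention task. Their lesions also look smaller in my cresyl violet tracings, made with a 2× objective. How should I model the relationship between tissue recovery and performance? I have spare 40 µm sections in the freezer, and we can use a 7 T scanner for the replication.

Best answer: A model fitted now could report recovery where no neurons have returned. Cresyl violet stains glia as well as neurons, blurring the edge of the damage. Expect low-power tracing to capture around half of the lesion, and less after long survival, probably because gliosis subsides. That alone could make your late lesions look smaller.

Remeasure both cohorts with the neuronal marker NeuN first.

1. Block your spare sections and incubate them free-floating in mouse anti-NeuN at 1:2000 for 18 hours at room temperature.
2. Apply biotinylated secondary at 1:500 for one hour, then avidin-biotin peroxidase and diaminobenzidine.
3. Starting at random, trace the neuron-free region, gliosis included, in every fourth section.
4. Multiply the total area by 0.16 mm. Add sections if the Gundersen-Jensen coefficient of error is above 7%.
5. Measure an intact structure with both stains to rule out unequal shrinkage. Where tissue has collapsed, also compare spared volume with that of shams.

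Then model performance against NeuN volume and survival time. If the cohorts' volumes now match, shrinking lesions cannot explain the improvement.

For the replication, run T2-weighted turbo-RARE one hour after infusion (TR 2000 ms, effective TE 48 ms, 0.08 mm pixels, 0.3 mm slices). The bright region is at its biggest then, while vehicle and failed infusions show little. Confirm the needle tip's position and multiply summed bright areas by slice spacing. Set a cutoff by matching initial scans, vehicle included, to histology, and use it to drop failures before testing. Keep bright volume out of your model, though. It runs about five times too large, with too much scatter to rescale.

The evidence is narrow and other labs report mixed results, so check the stain difference on your own neighbouring sections, and recalibrate the scan for your magnet, dose and target.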